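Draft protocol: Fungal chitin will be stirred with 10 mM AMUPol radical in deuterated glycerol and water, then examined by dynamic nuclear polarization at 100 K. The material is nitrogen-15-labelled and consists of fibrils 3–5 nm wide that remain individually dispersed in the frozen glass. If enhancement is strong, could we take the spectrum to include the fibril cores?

Comments: An agent applied outside a solid may leave the inside unseen. Algal walls, for example, probably delay certain dyes enough that some vesicles go unstained by them. Whole mycelium can likewise remain unenhanced unless ground in radical solution, probably because the radical stays too distant.

Here, however, every chain lies within a few nanometres of the solvent. Proton spin diffusion readily carries polarization that far, so the cores will contribute and stirring is sufficient.

1. Stir the dispersion with the radical as drafted.
2. Load the rotor and cool it to 100 K.
3. Record cross-polarization spectra, and interpret them as including both surfaces and cores.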